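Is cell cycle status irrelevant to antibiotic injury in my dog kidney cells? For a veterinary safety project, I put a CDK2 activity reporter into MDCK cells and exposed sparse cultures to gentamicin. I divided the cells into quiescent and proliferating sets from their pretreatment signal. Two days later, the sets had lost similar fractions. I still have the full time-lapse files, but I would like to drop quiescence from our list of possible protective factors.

Don't drop it yet. Some proliferating cells may have shut down under gentamicin and survived because of it, making your sets look alike. Reopen the movies and trace CDK2 activity in every cell and its offspring. Estimate survival separately for lineages that began quiescent, became quiescent or never stopped cycling. Switching takes time, so check by comparing only deaths after a fixed late classification point. Then see whether cells unable to become quiescent, such as a validated p21 knockout, suffer extra drug-dependent death. Your system may behave differently from human epithelial cells, and if switching proves rare, your original comparison stands.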